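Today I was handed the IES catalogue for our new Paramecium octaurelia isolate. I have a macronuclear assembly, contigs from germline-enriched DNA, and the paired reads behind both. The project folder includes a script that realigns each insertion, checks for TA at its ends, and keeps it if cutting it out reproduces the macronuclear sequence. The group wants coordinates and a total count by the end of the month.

Above all, I must save whatever the script rejects and ask whether each reject is two IESs. An aligner cannot anchor on a couple of retained bases, so close neighbours merge into one gap. The script then cuts away their spacer and one TA too many, sees a mismatch, and drops both.

I also need candidates that do not depend on the contigs. I will list positions where unusually many read alignments end, TA or not, and reassemble any that lack an insertion.

At each unexplained junction, I will look for two somatic TAs separated by anything from one base up to the spacing my aligner resolves. That same stretch should occur inside the germline segment, marking the split. Both pieces must be TA-bounded and reach about 26 bp, counting one TA, and their joint removal must give the exact somatic sequence.

AT-rich DNA invites chance matches, so I want reads covering the spacer and outer junctions, with ambiguous splits flagged. Since this procedure has no benchmark, I will sequence several loci from another DNA preparation.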